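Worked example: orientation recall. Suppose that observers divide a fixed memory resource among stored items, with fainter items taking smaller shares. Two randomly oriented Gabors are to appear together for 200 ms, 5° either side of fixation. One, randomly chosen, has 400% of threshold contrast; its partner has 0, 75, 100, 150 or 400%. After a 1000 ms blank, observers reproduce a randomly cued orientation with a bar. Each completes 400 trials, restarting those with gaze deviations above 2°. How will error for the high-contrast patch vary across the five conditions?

I picture myself as the observer, fixating while two patches flash for 200 ms. That leaves little time to move my eyes, and the trial restarts if I do. I don't know beforehand which side will be strong or which will be cued, so I have reason to take in both. I then hold them for a second, long enough for the sensory trace to fade but short enough that my memory remains good. When the cue comes, I am reporting from working memory, as intended.

Might the strong patch grab my attention, so that what looks like memory sharing is really unequal encoding? It probably does gain some advantage over a faint partner. To flatten the predicted trend, however, it would have to monopolise my resources even against an equally strong partner, where it has no advantage in salience. Graded capture would push in the same direction as the assumed sharing, and could be how the shares get assigned. That limits what I could claim about mechanism, but leaves the prediction intact.

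I also wonder whether I register the faint partners at all. At 75% or 100% of threshold I will often miss them, so their average cost should be small. At 150% I will usually see the partner and store something of it. With about 80 trials per condition, and roughly half probing the strong patch, neighbouring faint conditions may be hard to separate.

I expect error for the high-contrast patch to rise with its partner's contrast. It should be lowest at 0%, when that patch has the whole resource, little changed or slightly higher at 75% and 100%, higher at 150%, and highest at 400%, when the split is equal. If variance scales inversely with resource, the error standard deviation would rise by roughly 1.4-fold between the extremes, somewhat less once motor noise is included.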